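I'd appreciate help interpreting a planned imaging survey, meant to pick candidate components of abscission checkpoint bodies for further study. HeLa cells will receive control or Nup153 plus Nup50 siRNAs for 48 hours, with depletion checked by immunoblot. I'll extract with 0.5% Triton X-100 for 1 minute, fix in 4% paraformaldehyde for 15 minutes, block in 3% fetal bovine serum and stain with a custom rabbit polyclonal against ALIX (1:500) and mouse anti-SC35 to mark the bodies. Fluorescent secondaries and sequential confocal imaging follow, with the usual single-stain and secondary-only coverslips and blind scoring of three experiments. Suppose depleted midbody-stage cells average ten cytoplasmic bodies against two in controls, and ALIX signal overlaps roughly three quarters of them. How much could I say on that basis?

Two comparisons are involved: depleted cells against control cells, and ALIX staining against its background. In the first, the populations may differ in age as well as treatment, because nucleoporin depletion delays abscission and cytoplasmic SC35 granules normally clear after mitosis. Their bodies might also survive Triton differently, so extraction losses need not cancel. However, extraction alone would have to remove about four fifths of the control bodies while sparing those in depleted cells, which is unlikely in one identical minute. Simply being older should leave cells with fewer granules, so persistence in delayed cells fits the phenotype being sought.

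Chance overlap also deserves a check, since depleted cells offer more bodies to hit. Expressing overlap per body largely handles this, and reaching three quarters by accident would require ALIX signal to cover much of the cytoplasm. That is unlikely for distinct puncta after extraction, and shifting one channel in the existing images would measure it. Sequential imaging and single stains already address bleed-through.

The error that does not cancel is primary antibody specificity. A secondary-only coverslip lacks all the rabbit antibodies, including any that recognise another protein in these dense bodies, and such binding would rise with body number just as genuine ALIX staining would. This is a real possibility for a custom polyclonal and would matter for declaring ALIX an established component. Nothing given points to it, however, and a survey that nominates candidates can reasonably leave it to follow-up.

The result would support saying that Nup153 and Nup50 depletion increases cytoplasmic SC35 bodies about fivefold in midbody-stage cells, and that roughly three quarters show extraction-resistant ALIX immunoreactivity. That is enough to shortlist ALIX as a good candidate, without implying direct binding or a functional requirement. Follow-up should begin by checking that the signal disappears from remaining SC35 bodies after ALIX depletion, or is reproduced with tagged ALIX or an independent antibody.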